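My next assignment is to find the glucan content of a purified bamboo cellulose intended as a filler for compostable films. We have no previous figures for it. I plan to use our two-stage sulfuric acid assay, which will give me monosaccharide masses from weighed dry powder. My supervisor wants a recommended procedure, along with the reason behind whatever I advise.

The analyser sees only what dissolves, so any cellulose left solid goes missing from my glucan figure, and normalising to 100% disguises the loss. Emcocel HD90 is incompletely dissolved after the usual one-hour swell, although Avicel PH-101 hydrolyses almost fully. The evidence is just one batch, so I can't predict my bamboo powder.

I'll put it and Avicel through the one-hour procedure in triplicate, spin the hydrolysates and look for sediment. Then I'll divide (0.90 × hexose mass + 0.88 × pentose mass) by dry mass. If it resists, I'll try ball-milling plus four hours of swelling at room temperature, which releases considerably more glucose from Emcocel without recovering everything.

I'll tell my supervisor that the reason for the checks is firm, but the cause of resistance is not established. Dense packing might slow the reaction, or agglomerates might wet poorly. The separate effects of milling and time are also unknown, so I'll change both.

Without sediment, and with recovery matching Avicel's within scatter, I'll recommend the hour. Otherwise, I'll recommend the combined treatment if it raises glucose and preserves the other sugars, stating any remaining deficit.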